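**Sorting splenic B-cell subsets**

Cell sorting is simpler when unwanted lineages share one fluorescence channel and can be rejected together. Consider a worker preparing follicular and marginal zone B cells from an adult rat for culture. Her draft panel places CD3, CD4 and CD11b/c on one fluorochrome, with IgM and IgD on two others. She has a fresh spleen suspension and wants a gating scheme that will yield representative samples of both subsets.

CD4 must come out of the exclusion channel. Although absent from mouse marginal zone B cells, it is present on most of those in the rat, and nearly half stain about as strongly as CD4 T cells. The draft panel could discard half or more of this subset before the IgM plot is drawn. Follicular cells would be spared, while the sorted marginal zone sample would overrepresent CD4-low cells.

CD3 and CD11b/c suffice to exclude T cells and myeloid cells. From the remaining live singlets, collect IgM-high, IgD-low marginal zone cells and IgD-high follicular cells. CD45RA with bright HIS57 provides an alternative marginal zone definition. High CD1d alone is unsuitable because macrophages and dendritic cells share it.

Before sorting, test each exclusion antibody individually on unseparated cells, and omit any that labels either subset. Afterward, calculate recovery as absolute output count divided by input count, obtaining the input without a CD4 gate. Markedly poorer marginal zone recovery signals selective loss. This check matters because the expected loss is inferred from staining alone.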